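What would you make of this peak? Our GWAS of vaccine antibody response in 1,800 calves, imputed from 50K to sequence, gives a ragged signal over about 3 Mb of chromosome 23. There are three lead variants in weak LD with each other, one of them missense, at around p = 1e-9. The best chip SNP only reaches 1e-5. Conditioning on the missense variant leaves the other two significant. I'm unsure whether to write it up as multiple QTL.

I wouldn't call it multiple QTL yet. If the peak lies at roughly 25 to 30 Mb, it is in the bovine MHC (BoLA), an excellent candidate for vaccine response. My best bet is a real association, with your three variants each partly tagging the same multiallelic class II haplotypes, involving DRB3 and DQ. Such tags can be in weak LD with each other, and conditioning on one won't remove the rest. Missense variants are so common there that yours earns little priority.

The other main concern is imputation error, because extreme diversity and copy number variation make this region hard to impute from 50K. Where sequence variants are dense and chip markers sparse, haplotypes are hard to tell apart, however good the chromosome average looks. Test this by masking held-out sequenced animals to 50K, and distrust 1 Mb windows where true and imputed genotypes correlate below about 0.7. The jump from 1e-5 to 1e-9 could reflect better tagging, but needs checking. Look at each lead's imputation R² (ideally above 0.8) and allele frequency, and for excess depth, excess heterozygosity or poor mapping quality in the sequenced reference. Use dosages and a genomic relationship matrix, accounting for batch, age and, if measured, prevaccination titre.

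The quickest useful test is to fit all three leads jointly, then add local haplotypes built from phased chip genotypes, using windows of about five to ten SNPs. If the haplotypes absorb all three signals, a shared haplotype effect is the simplest reading. If well imputed leads stay significant, with consistent effects across sire families, separate signals become more credible, although chip haplotypes can miss BoLA alleles.

To settle it, genotype the leads directly and type DRB3 exon 2 by sequencing. A few hundred calves will check the imputation and provide a reference for imputing DRB3 alleles into the rest, after which you can repeat the conditioning. Claiming separate QTL would also call for independent replication.

Without further typing, I'd report one associated BoLA region containing up to three conditionally distinct signals, with the number and identity of causal variants unresolved.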